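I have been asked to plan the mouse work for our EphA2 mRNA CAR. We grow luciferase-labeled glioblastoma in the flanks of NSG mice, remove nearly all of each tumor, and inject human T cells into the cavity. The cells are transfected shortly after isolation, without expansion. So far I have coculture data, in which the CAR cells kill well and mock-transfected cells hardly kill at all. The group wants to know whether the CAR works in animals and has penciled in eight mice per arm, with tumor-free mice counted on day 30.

A tumor-free mouse on day 30 will be the product of surgery, a few days of CAR activity, and several weeks of whatever human T cells do without a CAR. That last contribution can be enormous. After near-total resection, local unexpanded mock cells can clear roughly 80–100% of flank tumors, however inert they look in culture. Alloreactivity and very high local effector-to-target ratios are possible causes.

I should therefore assume 85–90% control remission. At 80% power and two-sided 5% significance, each arm needs 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice for remission rates p₁ and p₂. For 95% against 85%, that is about 140. Eight will not do.

Timing gives me a way out. The CAR should act during days 2–8, while control regression starts around day 8. My primary endpoint will be early tumor burden, with remission secondary.

1. I will propose expanding the cells for about five days, which tends to reduce background remission and graft-versus-host disease.
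2. I will ask for about 90% removal and set a postoperative imaging cutoff. If we leave a quarter of the tumor, I expect progression regardless of treatment.
3. I will pilot each donor for CAR duration, onset of mock regression, and σ, the standard deviation of the change in log bioluminescence. Then I will fix the analysis window.
4. I will include same-donor mock, irrelevant-CAR, and saline arms, each with 16(σ/Δ)² + 1 mice, where Δ is the difference sought.
5. I will image after surgery and on days 2, 4, 6, and 8, then compare changes in log signal. Our cells must separate from both T cell controls.

The pilot matters because these expectations rest on few animals and donors in one model. The window is established only for two doses of expanded cells, so I must verify it if we dose once or skip expansion.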